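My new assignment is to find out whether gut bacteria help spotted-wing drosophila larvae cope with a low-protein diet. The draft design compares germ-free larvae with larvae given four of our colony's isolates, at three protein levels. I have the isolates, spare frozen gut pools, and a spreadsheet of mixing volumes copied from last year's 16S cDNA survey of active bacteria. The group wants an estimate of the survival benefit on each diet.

Any benefit I estimate will belong to the particular mixture I make. These volumes treat transcript shares as cell shares, although rRNA per cell differs between taxa and growth states. The spreadsheet could overweight its top strain or have the wrong one on top. Bad ratios alone can drop survival below germ-free, and I might then report that gut bacteria burden underfed larvae.

So I will first bead-beat the spare pools and sequence 16S from DNA. Each isolate's fraction will be its mean abundance over the sum for the four. Should that put the leader well outside the surveyed range, I will bring in more isolates. Then I can match viable densities in nutrient-free buffer, mix by fraction, and dose from plate counts of colony food.

I cannot assume DNA will work, given sparse evidence and mixed findings elsewhere. The draft needs a natural-community arm and a pilot on standard food, scoring survival and weight per vial and plating survivors' guts. If the mix falls short, I will trim the dominant strain before varying protein.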